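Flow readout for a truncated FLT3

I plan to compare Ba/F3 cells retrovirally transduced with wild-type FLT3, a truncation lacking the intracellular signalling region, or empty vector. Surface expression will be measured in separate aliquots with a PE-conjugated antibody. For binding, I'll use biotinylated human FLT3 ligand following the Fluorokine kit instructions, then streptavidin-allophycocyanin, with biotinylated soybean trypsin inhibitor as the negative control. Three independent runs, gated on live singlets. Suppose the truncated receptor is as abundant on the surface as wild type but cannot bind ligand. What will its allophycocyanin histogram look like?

This assay makes a cell fluorescent in proportion to the biotinylated ligand it retains after washing. Streptavidin-allophycocyanin detects that biotin, so a receptor that reaches the surface but captures no ligand adds nothing to the signal. The PE antibody reports the receptor's presence independently, and using separate aliquots prevents it from competing with ligand.

Could ligand stick to the cells anyway and make the mutant look positive? It would have to do so strongly enough to rival binding to an overexpressed, high-affinity receptor, which is unlikely for a small soluble cytokine at kit concentrations. Dead cells, the usual sticky population, are gated out. The biotinylated trypsin inhibitor shows background from the label and detection reagent, while empty-vector cells show any sticking peculiar to the ligand itself. All three lines share the Ba/F3 background, so that sticking would raise their baselines together without selectively shifting the mutant.

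The truncated receptor's allophycocyanin histogram will therefore be a single low-fluorescence peak, essentially overlapping the ligand-stained empty-vector cells and lying at or close to the trypsin inhibitor control. Wild-type cells will be clearly shifted to the right. In the PE aliquots, both receptor lines will be similarly bright relative to empty vector.

Removing the intracellular region would not ordinarily abolish extracellular binding, but if it does here, as you suppose, normal PE staining with background allophycocyanin is the pattern you will see across the three runs.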